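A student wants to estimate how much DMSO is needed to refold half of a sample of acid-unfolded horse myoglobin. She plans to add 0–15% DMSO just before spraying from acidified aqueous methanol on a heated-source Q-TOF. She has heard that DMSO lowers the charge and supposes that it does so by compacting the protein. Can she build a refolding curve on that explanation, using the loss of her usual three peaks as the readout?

Electrospray spreads one protein over many charge states, and signal can move among them without being lost.

**1. What should she expect her three peaks to show?**

They may fade as lower charge states grow. Average charge falls above about 3% DMSO, ending one to three lower near 15%, so fixed windows can miss the strongest peaks. Results are not uniform across labs, and she should confirm the shift herself.

**2. What should she measure instead?**

She should record whole envelopes, leaving extra room toward higher m/z, and calculate Σ(zI)/ΣI from each charge z and its intensity I. With protein, acid and source settings matched, she should run DMSO-free samples before the series and after a final flush. A shift counts when it exceeds their difference. Any narrow windows should be chosen at the DMSO concentration concerned.

**3. Would a confirmed drop give her a refolding midpoint?**

No. Compaction is one possible cause, but DMSO might instead remove protons from highly charged ions or alter desolvation. She should report charge against DMSO concentration and claim refolding only with independent structural evidence.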